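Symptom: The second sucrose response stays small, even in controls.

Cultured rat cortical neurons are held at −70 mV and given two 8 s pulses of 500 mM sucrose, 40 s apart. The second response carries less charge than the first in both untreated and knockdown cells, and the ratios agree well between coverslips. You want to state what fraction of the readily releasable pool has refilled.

Possible cause: Part of the shortfall may be electrical. Sucrose can raise access resistance about twofold by the second pulse. More voltage is then lost across the pipette tip, and the same release produces less current. A consistent artifact also gives consistent ratios. The size of the rise is not well established, so determine it on your rig.

What to do:

1. Most importantly, deliver a 5 mV hyperpolarizing step about 100 ms before each pulse. Divide the step by the peak capacitive current to obtain access resistance. Checks at break-in and at the end can miss a rise that reverses.

2. Set exclusion limits beforehand, and compensate series resistance where stable. Report both resistances and their ratio for each group.

3. Multiply each response's current, I, by its uncompensated resistance, R, and compare this error with the nominal driving force, V. For example, 1.5 nA through 14 MΩ loses 21 of 70 mV. Negligible errors need no correction.

4. For appreciable errors, replace every point with I/(1 − I × R/V), using magnitudes. Then subtract the steady state and integrate. Charge usually changes less than the peak. Present this as a sensitivity analysis, because it assumes linear conductance and ignores dendritic clamp errors and resistance changes within a pulse.

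5. Plot recovery against the first peak multiplied by the resistance rise. If recovery falls as this product grows, reduce the currents by partial block with a slowly dissociating receptor antagonist, and see whether the ratio increases.

6. Record both groups under identical conditions and confirm similar resistance changes. Compare amplitudes too, since an equal rise penalizes larger currents more.

What to report: Call the result relative recovery of sucrose-evoked charge at 40 s. Claiming a fraction refilled would additionally require complete depletion and no lingering receptor desensitization or chloride shift.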